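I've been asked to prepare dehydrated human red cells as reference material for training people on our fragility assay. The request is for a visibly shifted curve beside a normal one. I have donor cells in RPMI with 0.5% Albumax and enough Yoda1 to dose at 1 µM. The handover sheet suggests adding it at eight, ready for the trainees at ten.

The RPMI catches my eye. Two hours would be ample in saline with 2 mM calcium, but this medium delays detectable dehydration until about hour six, probably because it has less calcium. My trainees would likely draw two overlapping curves.

I'll rehearse with samples at 0.5, 3, 6 and 24 hours against matched vehicle, since that onset is only loosely established. A 30-minute treatment in the calcium saline will be my positive control. If the 24-hour sample separates clearly, I'll dose the day before the session.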